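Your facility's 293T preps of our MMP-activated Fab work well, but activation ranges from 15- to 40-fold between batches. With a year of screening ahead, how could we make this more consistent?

I'd make one large, well-characterized lot for the whole year. Estimate your needs, add half again, pool preps that pass testing, polish by SEC and store single-use aliquots at -80 °C. For more than a few tens of milligrams, suspension culture or an outsourced CHO run is easier, after a small pilot.

The likeliest source of variation is a little cleavage during production, since 293T cells make their own MMPs. If intact Fab were completely silent, 2.5% unmasked material would give 40-fold activation and about 7% would give 15-fold, a difference easily missed on a gel.

Host cleavage differs between labs and linkers, so check by running retained batches on one plate, with and without MMP. If the uncut EC50s vary, look for clipping by LC-MS and aggregates by SEC. If the cut EC50s vary, check digestion and protein concentration. If the batches now agree, the assay or enzyme was drifting.

For future preps, fix the passage range, plasmid lot and cell density, use serum-free medium, and harvest at 48 to 72 hours. Purify cold that day with protease inhibitors, removing them before assays. If clipping persists, passing the prep over immobilized antigen can remove the unmasked fraction. Marimastat during culture can reduce clipping, but expect some to remain. If you'll need many fresh preps, 293T cells lacking MMP-2, -11, -15, -16 and -17 may repay the several weeks or more they take to make. Compare yield and uncut activity with the parental line before switching.

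Reserve a single MMP lot too, and freeze it in single-use activated aliquots. Put reference Fab on every plate, and accept new batches only when both EC50s are within about twofold of it.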